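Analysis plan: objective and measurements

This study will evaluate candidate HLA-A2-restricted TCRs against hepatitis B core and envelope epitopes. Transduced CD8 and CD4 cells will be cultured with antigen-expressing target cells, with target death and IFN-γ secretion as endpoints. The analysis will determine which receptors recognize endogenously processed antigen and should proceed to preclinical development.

Screens commonly eliminate receptors that fail on one antigen-positive line, which can discard antiviral activity. HepG2.2.15 goes unrecognized by some S172 TCRs, including at least one that kills infected HLA-A2 HepaRG. Controls against C18 or S20 do not expose this gap.

We will therefore begin by trying a panel varied in antigen abundance and cellular origin. For envelope, it will comprise HepG2.2.15, a higher-expressing HepG2 line and S-transfected HLA-A2 HeLa. Core receptors will receive an equivalent panel. Each target will be analysed separately against its antigen-negative control, in both T cell subsets.

Unresolved misses will be retested after transfection with strongly expressed, full-length, epitope-matched antigen or empty vector, with expression verified and both endpoints read. Rescued receptors will be retained as possibly needing high antigen. Absent rescue, the target will count only if another TCR against that epitope recognizes it without added peptide.

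Exclusion for nonrecognition will require failure on all targets, including one known to present the epitope. Specific recognition on any target will qualify a receptor to advance, and finalists will proceed to confirmation on infected cells.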